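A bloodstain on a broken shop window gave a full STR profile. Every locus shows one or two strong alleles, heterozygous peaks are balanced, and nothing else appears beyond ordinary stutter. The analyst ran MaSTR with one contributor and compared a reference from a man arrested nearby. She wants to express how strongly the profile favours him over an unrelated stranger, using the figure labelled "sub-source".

Each donor occupies one contributor position throughout a profile. For position i, evidence therefore multiplies across loci l, giving Πₗ LR(i,l). Averaging over N equally likely positions gives MaSTR's Overall LR, (1/N) × Σᵢ Πₗ LR(i,l).

Its Simple ("sub-source") LR does not track position, so in mixtures it can run high, even favouring non-contributors when N is overcounted.

This stain has one donor and was modelled that way. With N = 1, both calculations reduce to Πₗ LR(1,l). She can report the sub-source figure as planned.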